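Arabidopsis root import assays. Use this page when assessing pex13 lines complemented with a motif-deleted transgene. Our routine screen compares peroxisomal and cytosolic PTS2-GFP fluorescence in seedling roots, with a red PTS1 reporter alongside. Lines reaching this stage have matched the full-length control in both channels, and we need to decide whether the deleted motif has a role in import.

1. Lower PEX7 in both lines by inducible knockdown, choosing a level at which the full-length control still imports. Native amounts of this reusable carrier may mask a defect. Calibrate the reduction yourself, because the supporting evidence comes from yeast.
2. Verify equal depletion by immunoblot and image again. A PTS2-specific shortfall in the deletion line shows that the motif matters when PEX7 is limiting.
3. Compare organelle-pellet PEX7 with total PEX7 in undepleted seedlings of both lines before dismissing the motif, because carrier can be trapped while cargo arrives normally.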